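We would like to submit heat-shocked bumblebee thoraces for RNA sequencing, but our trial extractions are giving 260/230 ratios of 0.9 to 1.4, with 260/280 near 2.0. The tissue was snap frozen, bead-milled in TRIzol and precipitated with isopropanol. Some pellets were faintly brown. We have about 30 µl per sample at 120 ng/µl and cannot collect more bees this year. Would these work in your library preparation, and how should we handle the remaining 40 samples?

Yes, they will very probably work after a cleanup, provided the RNA is intact. The low 260/230 most likely reflects guanidine or phenol carryover, while the brown is probably cuticle pigment, which can inhibit reverse transcription. You have about 3.6 µg per sample, and standard poly(A) libraries need roughly 0.1 to 1 µg.

Clean two trial extracts first, including a brown one, on a silica column with DNase treatment. Add an extra wash, spin dry and elute in 25 µl, expecting to lose 20 to 30%. If colour persists, use an inhibitor removal column.

Keep the remaining 40 at −80 °C until that works, then process them in batches with treatments mixed:

- Mill each thorax in 1 ml TRIzol without prior thawing.
- Spin at 12,000 g for 10 minutes at 4 °C and leave the debris behind.
- Add 200 µl chloroform, shake, spin for 15 minutes and take only 400 µl of aqueous phase.
- Mix with an equal volume of 70% ethanol and purify on the column as above.

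Aim for a 260/230 above 1.8, although a lower ratio alone rarely ruins a library. Please send us Qubit concentrations and Bioanalyzer or TapeStation traces. Skip heat denaturation for those, because insect 28S rRNA splits when heated and can make good RNA look degraded.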